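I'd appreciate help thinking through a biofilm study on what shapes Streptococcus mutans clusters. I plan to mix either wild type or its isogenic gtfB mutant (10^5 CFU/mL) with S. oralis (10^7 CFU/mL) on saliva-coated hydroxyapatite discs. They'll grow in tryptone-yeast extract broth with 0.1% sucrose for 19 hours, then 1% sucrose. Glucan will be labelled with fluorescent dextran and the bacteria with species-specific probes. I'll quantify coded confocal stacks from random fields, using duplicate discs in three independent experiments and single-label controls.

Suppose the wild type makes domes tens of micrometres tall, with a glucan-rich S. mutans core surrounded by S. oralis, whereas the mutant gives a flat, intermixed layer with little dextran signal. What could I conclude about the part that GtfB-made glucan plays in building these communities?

Your S. oralis starts a hundredfold ahead, so I first considered whether it could starve the mutant out. The initial 0.1% sucrose is only about 3 mM and may well be used up before 19 hours. However, the wild type faces the same competition, the switch supplies about 29 mM, and losing GtfB leaves sucrose uptake and fermentation intact. Starvation is therefore an unlikely explanation for the difference. Poorer retention of mutant cells would itself be an expected consequence of losing adhesive glucan.

I also considered that fluorescent dextran is incorporated by glucosyltransferases, so removing one could reduce labelling as well as polymer. GtfC, GtfD and the S. oralis enzyme remain, and a weak signal does not mean that all glucan is absent. But your structural result comes independently from the bacterial probes. Domes tens of micrometres tall are dozens of cells high and far exceed the roughly one-micrometre axial resolution, so altered dextran labelling could not make them look flat and intermixed.

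You could conclude that GtfB-made glucan is required, under these conditions, to build the raised S. mutans clusters and their segregated arrangement within surrounding S. oralis. Its location in the core supports a role as the scaffold, and the remaining enzymes evidently cannot substitute. Restoring domes by complementation or purified GtfB would strengthen the attribution, but the reading is sound as it stands. It would not show that GtfB alone is sufficient, or how S. oralis attaches around the core.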